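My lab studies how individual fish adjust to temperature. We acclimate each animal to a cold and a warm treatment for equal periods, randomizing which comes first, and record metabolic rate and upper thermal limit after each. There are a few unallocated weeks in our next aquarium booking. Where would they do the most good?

Spend them on fish moving from warm to cold, aiming for six to eight weeks. In killifish, previous warmth and heat testing can raise thermal limits by roughly a degree and depress metabolism a month later, with no apparent reverse effect. Randomizing cannot cancel a one-sided bias.

Afterwards, compare the sequences at each temperature. If only cold readings differ, estimate the mean response from first-period data. Alternatively, start everyone cold when comparing individuals matters most.

That duration is untested and other species may differ, so confirm a plateau using similarly treated spare fish.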